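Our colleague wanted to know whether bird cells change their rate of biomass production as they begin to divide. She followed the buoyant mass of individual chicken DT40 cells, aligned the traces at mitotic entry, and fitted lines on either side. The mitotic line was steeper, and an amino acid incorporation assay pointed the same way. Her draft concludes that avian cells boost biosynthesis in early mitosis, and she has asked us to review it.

The conclusion needs a swelling control. Cells entering mitosis can enlarge by 10–20%, possibly by taking up ions. The water weighs almost nothing in medium, but a little solute noticeably steepens such a short trace. That can happen alongside increased translation, so her two assays could agree for unrelated reasons.

She should weigh fresh cells in vehicle or EIPA, starting at 10 µM, present continuously from one to four hours before entry. Density or volume must confirm that swelling is suppressed, and G2 growth must stay normal. For each cell, she should divide the mass-normalised slope of the first 15 mitotic minutes by that of the final 30 G2 minutes.

She also needs ten-minute O-propargyl-puromycin pulses showing that EIPA spares prophase translation relative to G2. Given that, the mean vehicle ratio minus the mean EIPA ratio estimates the swelling-associated part, and a surviving excess makes her claim more plausible. Reduced translation would leave the question open. Support for this control comes from one mouse line, so she cannot borrow a correction factor.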